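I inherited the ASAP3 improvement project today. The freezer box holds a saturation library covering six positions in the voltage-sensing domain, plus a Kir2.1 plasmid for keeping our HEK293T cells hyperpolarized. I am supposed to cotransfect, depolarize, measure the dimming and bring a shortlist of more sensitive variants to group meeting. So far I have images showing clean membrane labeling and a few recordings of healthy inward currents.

What would a high score mean here? Kir2.1 can take away about half of ASAP3's response and move its midpoint positive while labeling and currents look fine. Single mutations change that loss, so I could end up selecting for tolerance of the channel. Dividing by the parent won't cancel a penalty that differs for every variant, and retesting hits won't bring back the rejects.

My first job is therefore to find another channel. I'll try Kir2.2 and measure resting potential at several DNA doses, since I can't assume it will hyperpolarize enough.

Next I'll patch the parent and a handful of variants, alone and with Kir2.2, covering −120 to +80 mV. After scaling each cell to its fluorescence at −120 mV, I'll fit F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)) for amplitude A, midpoint Vh and slope factor k. I won't believe parameters from almost flat traces.

Then I need ΔF = F(−120) − F(+80) and loss = 1 − ΔF(with channel)/ΔF(alone). Small losses, little midpoint movement and an unchanged ranking will let me go ahead.

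I'll also graph each cell's ΔF against its current density at −120 mV. Wider scatter and a downward trend would worry me. Poor clamp could look similar, so I'll want a nonconducting control. For Kir2.1 that is V302M, which suppresses just as strongly, meaning series-resistance correction is no cure.

If we're stuck with Kir2.1, I'll try the S1 substitution corresponding to A79W. It largely protects rEstus-NI and rEstus2s, though it slightly slows the latter, so I must remeasure the curve and speed in ASAP3. Any calibration, including 480/400 nm ratios, will need matching Kir2.1 expression.

At the meeting I'll describe direct binding as likely, since it rests on modeling and mutagenesis.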